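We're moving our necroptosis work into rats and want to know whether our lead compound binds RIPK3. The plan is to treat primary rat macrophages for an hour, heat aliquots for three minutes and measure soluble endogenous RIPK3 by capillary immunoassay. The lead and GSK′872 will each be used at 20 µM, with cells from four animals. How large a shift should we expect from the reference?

You are relying on one molecular event to announce itself through a second, and the second can fail while the first proceeds. T cell screens show the danger: cells can recognize normal tissue and release granules while making hardly any TNFα, probably because that takes more stimulation. Judged by the cytokine alone, they look harmless.

For you, recognition is drug binding and the cytokine is the thermal shift. If they are uncoupled, you could dismiss a real target of your lead.

I would suspect no shift at all. In mouse and human cells, GSK′872 leaves the RIPK3 curve indistinguishable from vehicle by western blot, despite binding the purified domain. The cause is unknown, the evidence is limited, and rat cells on your instrument could differ. A pilot of GSK′872 against vehicle would settle that.

Meanwhile, base the binding decision on recombinant rat kinase domain. Run SYPRO Orange melts with your lead diluted threefold from 30 µM, then a kinase assay. GSK′872 should respond in both, at 30 µM and 1 µM respectively. Verify that it does before believing any negative.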